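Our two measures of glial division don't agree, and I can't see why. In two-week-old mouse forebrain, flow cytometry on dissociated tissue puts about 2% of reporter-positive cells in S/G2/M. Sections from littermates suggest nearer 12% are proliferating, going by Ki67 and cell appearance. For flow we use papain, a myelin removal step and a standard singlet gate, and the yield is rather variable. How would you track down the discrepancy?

Both numbers could be right, because Ki67 includes G1 while DNA content counts only S/G2/M. With a long G1, a severalfold gap is plausible, although sixfold suggests some bias too. I'd check these in order:

- Section scoring may be generous, especially if close pairs count as divisions. In cortex, sister astrocytes can stay side by side well after they stop cycling, so pairs are common at this age even when division is rare. Recount blind in confocal planes, accepting only clear Ki67-positive nuclei within reporter-positive cells and ignoring appearance.
- The singlet gate may discard large G2/M cells. Backgate the 4N events and try a wider gate on DNA pulse width versus area, checking by microscopy that you aren't adding doublets.
- Preparation may lose cells selectively, given your variable yield. Plot S/G2/M against yield, then split one digest and process it with and without myelin removal, using counting beads.
- The regions may differ. Match the dissection to the area counted, particularly regarding the subventricular zone and white matter.

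The deciding experiment is a two-hour EdU pulse at about 50 mg/kg, with one hemisphere used for flow and the other for sections. Copper click chemistry can quench fluorescent proteins, so detect the reporter with an antibody afterwards. Matching EdU fractions point to Ki67's wider window or your scoring, whereas a lower flow value points to cell loss or gating. In that case, rely on sections or try flow on isolated nuclei with a nuclear lineage marker.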